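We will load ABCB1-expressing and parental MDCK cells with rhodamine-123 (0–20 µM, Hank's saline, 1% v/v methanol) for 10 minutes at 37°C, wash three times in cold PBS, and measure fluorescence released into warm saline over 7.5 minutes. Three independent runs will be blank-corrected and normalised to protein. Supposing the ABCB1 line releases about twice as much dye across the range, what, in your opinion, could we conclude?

You could conclude that the ABCB1 line exports rhodamine-123 faster than the parental line, as expected for a functional pump.

Could the methanol make that release a sign of injury? At 1% v/v, roughly 0.25 M, for only 10 minutes, it is a mild exposure that cultured cells generally tolerate well. Substantial membrane damage would take considerably more solvent or time. Both lines also receive the same amount, so a general leak would add to both signals and tend to narrow their ratio. It is not a credible explanation for a twofold excess in one line.

The parental signal represents passive loss plus endogenous transport, and the additional release is reasonably attributed to the introduced ABCB1. Because the pump also works during loading, the expressing cells probably begin the release period with less dye, which makes their greater output more persuasive. Report the result as about twofold greater efflux per unit protein over 7.5 minutes. With a similar ratio across the range, that difference is not confined to any one loading concentration.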